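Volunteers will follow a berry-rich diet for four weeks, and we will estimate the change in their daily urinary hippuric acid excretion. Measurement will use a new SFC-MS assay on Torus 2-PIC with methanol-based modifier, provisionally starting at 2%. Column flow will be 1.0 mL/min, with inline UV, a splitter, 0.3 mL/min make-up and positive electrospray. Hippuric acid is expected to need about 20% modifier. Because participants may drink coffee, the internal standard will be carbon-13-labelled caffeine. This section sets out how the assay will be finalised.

The provisional start will be replaced by about 10% modifier before validation. In this configuration, caffeine run from 2% shows an MS area relative standard deviation (RSD) of roughly 15%, which is thought to reflect spray pulsing in a mobile phase that is nearly all CO2. Make-up flow does not remove the scatter, and retention remains stable, so a suitability test based on retention would miss it. It would nevertheless enter each concentration and widen the confidence interval for the dietary effect.

The case that a higher start improves precision at no cost to separation comes from unsystematic observation, and the extent of the problem in urine is unknown. The choice will be verified in four steps.

1. A pooled urine extract will be spiked with enough standard to give a measurable UV peak without saturating the MS.
2. It will be injected six times with a 2% start and six times with a 10% start, with both detectors recording.
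3. Area RSD, defined as 100 times the standard deviation over the mean, will be tabulated by detector and start for the standard and hippuric acid. A high value for only the standard's MS peak will be taken to indicate a problem at the MS end.
4. We will confirm that this value falls at 10% and that hippuric acid remains separated from neighbouring peaks.

Should UV areas also vary, or the higher start bring no benefit, we will examine diluent, injection volume, points per peak and integration. Should separation require a low start despite the scatter, we will try labelled hippuric acid as the standard, measuring its precision because an improvement cannot be assumed. Should 2% already be precise, it may stand.

With reduced scatter and adequate separation, the assay will be validated at 10% and used for all baseline and follow-up samples.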